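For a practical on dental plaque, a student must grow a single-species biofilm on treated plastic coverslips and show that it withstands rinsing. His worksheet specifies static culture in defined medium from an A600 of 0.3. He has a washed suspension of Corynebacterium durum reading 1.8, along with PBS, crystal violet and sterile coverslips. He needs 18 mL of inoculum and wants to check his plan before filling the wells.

**Question 1. Is there any reason to change the specified starting density?**

No, he should use 0.3. The case in which a heavy inoculum can work against attachment is Porphyromonas gingivalis grown alone on plastic coverslips for several days. For that organism, one starts at 0.01 and tries fewer cells before more if attachment is poor. Even there, the trend has only limited support, and it is not a general rule for oral bacteria. This student has C. durum, which forms biofilms from 0.3 in defined medium, so the worksheet suits his culture.

**Question 2. How should he prepare the coverslips?**

He first finds the volume of suspension by multiplying the desired A600 by the total volume and dividing by the measured A600. This gives 0.3 × 18 mL / 1.8 = 3 mL.

He mixes the suspension well so that settled cells do not distort the dilution, then adds 3 mL to 15 mL of defined medium. He places one sterile coverslip in each well, treated side up, and covers each with the same volume of inoculum. A further coverslip receives sterile medium alone. He then incubates the plate without shaking, following the worksheet's atmosphere, duration and feeding schedule.

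**Question 3. How does he show that the biofilm withstands rinsing?**

He draws off the medium and gives every coverslip one gentle rinse in PBS. He stains them all with crystal violet for the same time, washes away unbound dye, extracts the retained dye in equal volumes of solvent, and reads the absorbance. Subtracting the medium-only value corrects for dye held by the plastic and medium residues. A signal consistently above that blank shows attached biomass, which cloudiness in the well cannot establish. With that result, he can report a rinse-resistant biofilm grown at the specified density.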